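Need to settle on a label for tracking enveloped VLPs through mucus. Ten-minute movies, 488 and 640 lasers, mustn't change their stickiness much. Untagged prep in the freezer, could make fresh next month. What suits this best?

I'd make the fresh prep with an internal fluorescent protein, because that leaves the surface that meets the mucus unmodified. Assuming these are Gag VLPs, co-transfect Gag-EGFP and untagged Gag at about 1:3, which helps preserve normal assembly, and purify by SEC. Use low 488 power and 30 to 50 ms exposures, spacing frames out if bleaching limits you.

Image your unlabelled mucus in both channels this week, as that could change the choice:

- If green background is high, or EGFP won't last ten minutes, use Gag-HaloTag with JF646 ligand. It is also internal and is more photostable. Label producer cells at about 100 to 200 nM and remove free ligand by SEC.
- If you need to start now, try CellTrace Far Red on the frozen prep, followed by SEC. Loading varies, it also labels vesicles and it can react with surface amines, so treat this as a pilot.

I'd avoid heavy surface NHS labelling, which changes charge and in Gag preps can mainly label co-purified vesicles, leaving you tracking the wrong particles. Also avoid DiD or PKH dyes, whose aggregates can pass for particles.

Add the VLPs at no more than about 3% of the mucus volume to avoid loosening the gel, then seal the chamber and let drift settle. Run similarly sized PEGylated and carboxylated beads as mobile and sticky controls, since mucus varies considerably between samples.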